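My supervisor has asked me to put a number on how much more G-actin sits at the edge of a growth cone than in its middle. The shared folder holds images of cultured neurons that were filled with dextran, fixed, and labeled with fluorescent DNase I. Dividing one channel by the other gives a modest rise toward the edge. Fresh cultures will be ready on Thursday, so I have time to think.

These images arise from probe settling on three things: actin monomers, filament pointed ends, and mitochondria. Dextran only tells me how much cytosol lies under each pixel. My instinct is that the filament-rich edge must be inflated, but central mitochondria bind probe while excluding dextran, which pushes the middle up twice over. My modest rise could be hiding a steeper one. Support for that direction is limited, so I need to see what remains in our cells when soluble actin is gone.

On Thursday I'll split sister cultures into two groups of about twelve cones, and I'll repeat this with later platings. The dextran-loaded group gets formaldehyde first and detergent afterward. The other gets detergent while alive: 3–5 minutes in 1% Triton X-100 with 100 mM PIPES at pH 6.9, 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and phalloidin and taxol at 10 µM each, with osmolarity matched using salts and sucrose. One wash follows, then fixative. Both groups receive 5 µg/mL DNase I, identical exposures, and background subtraction.

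From the fixed-first cones I'll take R = DNase I/dextran, dropping nearly dextran-free pixels, and E = R(edge)/R(middle). The crucial extra number is each region's f, the extracted group's mean DNase I divided by the fixed-first group's. Dextran plays no part in f, since it escapes during extraction.

I'll present E and f together. If f peaks in the middle, E is probably conservative. If it peaks at the edge, the rise may be false. I can also show R × (1 − f), bootstrapped over both groups, but only beside the plain values. It is unvalidated and assumes that all monomer leaves while other sites survive.

Finally, I'll photograph one fixed cell before and after permeabilization to rule out regional dextran loss, and test whether six minutes of 500 nM jasplakinolide flattens the gradient, as it should if turnover sustains it. I won't claim absolute or polymerization-ready concentrations.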